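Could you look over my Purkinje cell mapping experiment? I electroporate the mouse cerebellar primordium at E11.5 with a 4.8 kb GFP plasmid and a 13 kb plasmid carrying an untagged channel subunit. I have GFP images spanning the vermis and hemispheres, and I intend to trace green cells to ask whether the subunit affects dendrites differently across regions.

Repeat with a reporter enlarged to about 13 kb, checking uncut preparations for comparable supercoiling. Your present green cells may lack the subunit in some territories, mimicking a regional effect.

Small DNA appears to penetrate farther from the ventricle. In cortex, it additionally labels earlier-born, deeper neurons, while large DNA favors later-born, superficial ones, contrary to dilution. Purkinje cells form a monolayer, so expect reporter-only cells to concentrate in the posterior vermis, whose progenitor zone is thicker. Penetration is only inferred, so tag the subunit and verify co-expression region by region.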